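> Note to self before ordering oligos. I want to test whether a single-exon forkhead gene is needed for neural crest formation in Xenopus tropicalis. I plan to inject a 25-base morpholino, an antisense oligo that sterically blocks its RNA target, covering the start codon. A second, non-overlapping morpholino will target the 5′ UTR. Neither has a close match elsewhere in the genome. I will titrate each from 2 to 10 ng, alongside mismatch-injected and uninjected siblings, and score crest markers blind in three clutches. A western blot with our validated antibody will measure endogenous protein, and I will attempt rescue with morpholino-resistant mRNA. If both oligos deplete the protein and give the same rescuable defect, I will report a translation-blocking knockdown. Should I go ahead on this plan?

The proposed claim is that blocking translation of this gene impairs neural crest formation. A single exon rules out a splice-blocking strategy, but presents no obstacle to oligos that obstruct ribosome scanning or initiation. Both chosen sites suit that purpose. The transcript may persist after successful knockdown, so endogenous protein is the appropriate readout, and a validated antibody is available.

Maternally supplied protein could survive the treatment and conceal a requirement. That would complicate a negative result, but the western would reveal the remaining protein, and the claim is conditional on depletion. An untargeted duplicate from genome doubling would be a concern in Xenopus laevis, whereas tropicalis is diploid.

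The more serious possibility is an unrelated effect of the oligos. Morpholinos can cause toxicity, stress responses and missplicing through partial matches, and a mismatch control cannot exclude all of these. Here, however, two non-overlapping sequences without close matches elsewhere must produce the same defect within a dose titration, and resistant mRNA must reverse it. A shared accidental target is improbable, and general toxicity should not be corrected by restoring one protein. Some forkhead factors can promote crest markers when overexpressed, so rescue alone would be imperfect evidence. For that to mislead here, though, both oligos would have to deplete the intended protein while independently causing the same defect by another route. Blind scoring across three clutches covers observer bias and clutch variation.

Finally, loss of protein does not formally distinguish blocked translation from loss of RNA. Morpholinos do not recruit RNase H, however, and this transcript has no intron whose processing could be disrupted. Any change in its stability would most plausibly follow from the block itself, so the description remains fair without a further assay.

Rescue may prove sensitive to dose, but that is a risk of an inconclusive experiment, and the reporting criteria already allow for it. Confidence in a result meeting all those criteria would be high. The oligos should be ordered and the plan carried out as written.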